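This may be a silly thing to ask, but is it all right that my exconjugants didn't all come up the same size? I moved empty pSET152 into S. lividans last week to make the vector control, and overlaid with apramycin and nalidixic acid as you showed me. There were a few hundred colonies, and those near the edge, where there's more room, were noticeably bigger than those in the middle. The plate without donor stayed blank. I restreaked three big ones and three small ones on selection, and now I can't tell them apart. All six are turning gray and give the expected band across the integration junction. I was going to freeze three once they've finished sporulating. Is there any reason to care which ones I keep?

Yes, that's perfectly all right, and any three will do. Colonies with more room get more nutrients and grow bigger, and the difference disappearing on restreaking shows it was just crowding. With a blank no-donor plate, normal sporulation and the expected junction band, you have what you need.

Once they're fully gray, freeze three as separate spore stocks in 20% glycerol at −80 °C, so you have independent clones for replicates. Make a few aliquots of each to spare your master stocks repeated thawing.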